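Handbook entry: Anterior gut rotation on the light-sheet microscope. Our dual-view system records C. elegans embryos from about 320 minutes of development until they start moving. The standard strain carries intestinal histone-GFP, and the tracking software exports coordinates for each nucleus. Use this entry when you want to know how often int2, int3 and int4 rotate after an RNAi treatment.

The usual approach counts a dorsal/ventral pair of nuclei as a rotated ring, but nuclei can reach those positions inside cells that remain left and right. Even perfect tracking can therefore make nearly complete failure look mild.

1. Switch to a strain with intestinal and general membrane reporters in different colours, because you need cell outlines and neighbouring tissues.
2. Image about every eight minutes, starting before 340 minutes, to preserve each cell's left/right identity.
3. Reslice transversely at about 395–440 minutes. Mark the ventral neurons and the hypodermis between the dorsal muscle quadrants, since these define the midlines however the embryo lies.
4. Score rotation only when both boundaries between the paired cells have travelled the same way around the gut, leaving one cell dorsal and one ventral. A single edge can shift without rotation. Boundaries still near the midlines mean failure, wherever the nuclei are.
5. Record direction, because reversed rings also end up dorsal/ventral. Normal is clockwise from the anterior.
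6. Include stage-matched wild type to confirm timing, and unc-6 to confirm that you detect almost universal int3 and int4 failure.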